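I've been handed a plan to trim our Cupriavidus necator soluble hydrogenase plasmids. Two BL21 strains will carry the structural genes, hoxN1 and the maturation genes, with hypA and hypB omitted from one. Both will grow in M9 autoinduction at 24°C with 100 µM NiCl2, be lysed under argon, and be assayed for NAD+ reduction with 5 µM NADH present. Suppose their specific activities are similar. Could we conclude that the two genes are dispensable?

The obvious concern is that the enzyme's activation lag could distort the rates, but the added NADH takes care of that.

What bothers me more is testing the need for helpers while flooding the cells with the material they handle. Abundance can partly bypass a missing helper, while pushing an intact system past its optimum. Identical conditions can then flatter one side of a comparison and handicap the other.

HypA and HypB insert nickel, and high nickel partly compensates for their absence. Meanwhile, in the complete strain with HoxN1, 25–100 µM can substantially cut activity and impair growth. Toxicity is a plausible reason, though it hasn't been established. Both effects would narrow the gap. I could end up dropping two useful genes because a partly rescued strain resembled a weakened control. All I could really claim is similarity at that dose.

The complete strain may well do best near 1 µM, which can be enough for the soluble enzyme under autoinduction. I shouldn't assume so, since labs get differing results, and the IPTG-induced regulatory hydrogenase can gain up to 100 µM even with a permease, for reasons nobody has identified. I'll put both strains through 0, 0.3, 1, 5, 25, 100 and 500 µM, with three cultures per dose, and record growth and specific activity. The genes stay unless the trimmed strain's maximum matches the complete strain's maximum.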